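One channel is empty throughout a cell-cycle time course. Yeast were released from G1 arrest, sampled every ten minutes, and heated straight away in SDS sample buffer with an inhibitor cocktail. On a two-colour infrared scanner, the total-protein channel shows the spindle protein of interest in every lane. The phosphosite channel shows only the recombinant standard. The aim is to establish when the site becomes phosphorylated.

Reporting that the site is never phosphorylated could mistake a preparation artifact for biology. Inhibitors do not guarantee that a phospho signal survives hot SDS, even when total protein looks normal, and the standard never underwent extraction.

Before enriching or interpreting anything, freeze paired pellets across one release. Extract one set hot and the other by cold glass-bead lysis with inhibitors, loading the latter unheated. Compare channel ratios on one gel. If specific bands appear only with beads, repeat the series that way. This effect is sparsely documented, so otherwise keep your protocol.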